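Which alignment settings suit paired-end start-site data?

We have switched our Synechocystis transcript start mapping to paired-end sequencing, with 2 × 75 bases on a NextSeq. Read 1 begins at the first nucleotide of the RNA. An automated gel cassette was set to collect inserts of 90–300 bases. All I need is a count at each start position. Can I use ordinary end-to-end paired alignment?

Most people would align the raw pairs, trusting the cassette. Yet short inserts can survive gel selection, and adapter read-through could cost you around half your pairs. Search both mates for 3′ adapter, trim it while preserving read 1's beginning, and then align. For leftovers, shorten read 1 from its far end until it matches exactly, stopping around 14–16 bases. Count its first base by strand and insert length, keeping rescued prefixes without adapter apart. Short and long inserts may come from different loci, which a single total would hide.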